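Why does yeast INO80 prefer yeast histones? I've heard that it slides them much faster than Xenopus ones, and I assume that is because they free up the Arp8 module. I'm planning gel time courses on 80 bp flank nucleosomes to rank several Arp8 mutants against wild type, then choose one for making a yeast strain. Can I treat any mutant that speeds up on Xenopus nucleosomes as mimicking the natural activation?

No, because the effect is established but its cause isn't. Yeast nucleosomes slide approximately fifty times faster at 10°C, and with ADP/BeFx most of those complexes lose Arp8 density. Yeast histones may favor an activated enzyme with a mobile Arp8 module, or they may just make nucleosomes easier for any remodeler to shift. Either way, frog nucleosomes give you an artificially slow baseline for choosing a strain. Assemble your substrate with yeast H2A, H2B and H3, keeping Xenopus H4 if you like. Run wild type and mutants together at 10°C, and pick your mutant from those rates.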